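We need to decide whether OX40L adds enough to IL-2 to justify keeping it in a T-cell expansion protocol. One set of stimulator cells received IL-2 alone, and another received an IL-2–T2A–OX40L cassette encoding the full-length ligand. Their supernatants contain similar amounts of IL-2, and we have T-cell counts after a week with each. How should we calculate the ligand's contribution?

Most people would divide expansion with the cassette by expansion with IL-2 alone, and drop OX40L if the ratio were near one. Work backward from the counts to see what that assumes.

Any extra expansion requires both that OX40L reaches the surface and that T cells respond to it. A ratio near one could reflect failure of either requirement. The IL-2 measurement cannot separate them, because it reports only the upstream product. OX40L is a type II protein, and placing such a protein after a secreted partner and 2A can almost erase display while sparing secretion. The comparison may therefore amount to IL-2 against IL-2.

It follows that display must be established first. Build OX40L–T2A–IL-2, preserving the ligand's anchor and the cytokine's signal peptide, and tolerate the extracellular remnant. This order is only a starting hypothesis for this pair, so compare both orders and separate plasmids at equal total DNA. At about 48 hours, run intact-cell flow cytometry and ELISA. Calculate the ratio using cells that supply both products, and include the separate plasmids in case the remnant reduces potency.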